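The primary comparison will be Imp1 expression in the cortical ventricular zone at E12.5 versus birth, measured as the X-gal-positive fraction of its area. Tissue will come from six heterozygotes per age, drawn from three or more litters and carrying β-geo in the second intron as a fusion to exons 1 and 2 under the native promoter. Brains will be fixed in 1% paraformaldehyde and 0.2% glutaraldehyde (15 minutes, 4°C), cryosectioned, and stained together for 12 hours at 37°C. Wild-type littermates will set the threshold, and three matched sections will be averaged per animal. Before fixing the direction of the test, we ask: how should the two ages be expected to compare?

Imp1 is an oncofetal RNA-binding protein, abundant in early cortical progenitors and largely shut down as development proceeds. The question is whether that decline survives the steps between promoter and blue area.

Transcription starts at the native promoter, and splicing joins exons 1 and 2 to β-geo. The native 3′ untranslated region is left behind, along with its let-7 sites, so the reporter escapes one route of late repression. The resulting enzyme may also outlast Imp1. To erase the difference, however, transcription would have to stay high until birth, or enzyme would have to persist for about a week. Imp1's developmental shutdown also involves reduced transcription, and existing enzyme is degraded, diluted by repeated divisions and carried out of the ventricular zone by departing neurons. Some residual staining is plausible, but an unchanged positive fraction is unlikely.

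Next, the enzyme must stay in place and remain active. Brief, cold fixation preserves activity, although it penetrates the larger newborn brain less well, which could allow some loss during processing and exaggerate the decline. Sectioning gives both ages equal access to substrate, and the indigo product precipitates locally. Twelve hours of staining may saturate strong signal and lift weak signal above threshold, compressing the difference, while wild-type littermates account for endogenous activity. Expressing the result as a fraction allows for the thinner newborn ventricular zone.

The test should therefore be set for E12.5 greater than birth. Much of the ventricular zone should stain at E12.5, with little or none staining at birth. The size of that difference describes reporter-positive area and should not be read as a fold change in Imp1 protein.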